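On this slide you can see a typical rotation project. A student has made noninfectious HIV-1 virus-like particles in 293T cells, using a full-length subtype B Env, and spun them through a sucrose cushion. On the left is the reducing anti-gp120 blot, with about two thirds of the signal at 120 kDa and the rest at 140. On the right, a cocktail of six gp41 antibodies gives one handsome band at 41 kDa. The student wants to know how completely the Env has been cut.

What catches an Env specialist's eye is that the right-hand blot has no lane of known gp160. Nothing here shows that those six antibodies can see precursor. A cocktail can stain free gp41 beautifully and still miss it, and despite its name, gp160 can run near 140 kDa. So regard that upper band as probable precursor. If you call it a glycoform, you will announce complete cleavage when a third of the signal may be uncut.

How do you find out? You use an antibody to the membrane-proximal external region, or MPER. Make sure your strain has the 2F5 epitope, and put 2F5 on a parallel blot at 2 µg/ml. This time include known gp160, along with particles lacking Env. You are looking for specific staining of the top band and none of the bottom one, and faint staining counts. An empty lane is informative only when a similar amount of control gp160 appears.

Now take off the sugars. Denature, reduce, digest completely with PNGase F, and probe for gp120. Glycoforms collapse together near 60 kDa, but gp120 plus precursor gives you 60 and 90. Don't reach for Endo H, which can leave both around 90.

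Lectins, at about 2 µg/ml, offer further support. GNA binds mannose and favors the immature upper band. AAL binds fucose and often favors the lower, though it can stain both.

Only then do you quantify. Take unsaturated anti-gp120 intensities, subtract background, and divide the lower band by the sum of both. Never use the gp41 blot for this. If the checks agree, our student reports a mixture, roughly two thirds cleaved, allowing for transfer, antibody binding and shedding.

I should add that the evidence for this cocktail failure is slender and its cause is unsettled, so run these controls on your own strain. A weak MPER signal falls short of proof. And vesicles come through sucrose too, so precursor in your pellet need not be on your particles.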